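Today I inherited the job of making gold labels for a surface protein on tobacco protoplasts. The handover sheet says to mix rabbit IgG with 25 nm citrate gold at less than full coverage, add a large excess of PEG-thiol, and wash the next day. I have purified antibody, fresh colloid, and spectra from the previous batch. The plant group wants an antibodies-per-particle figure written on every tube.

Ordinarily I would subtract the IgG left in solution after coating from the input, but that misses anything lost later. Overnight thiol probably pushes adsorbed protein off gold. Even with partial coverage and antibody going on first, I could hand over tubes with no detectable IgG.

So I need a sulfur-ended linker, and I will budget for about half staying on. I'll use 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, overnight in HEPES-buffered saline at pH 8.6. Then I'll offer bare gold about ten IgGs per particle for two hours, watching for aggregation, and backfill overnight, keeping everything at 4 °C.

My figure has to come from washed particles. I'll release the protein with DTT and SDS at 95 °C for 15 minutes, read it against plain and PEGylated gel standards, and divide its moles by the particle moles from absorbance.

Other people's results disagree, and this rabbit antibody might stay put. I'll run the inherited recipe alongside to find out, then try both on protoplasts against PEG-only gold.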